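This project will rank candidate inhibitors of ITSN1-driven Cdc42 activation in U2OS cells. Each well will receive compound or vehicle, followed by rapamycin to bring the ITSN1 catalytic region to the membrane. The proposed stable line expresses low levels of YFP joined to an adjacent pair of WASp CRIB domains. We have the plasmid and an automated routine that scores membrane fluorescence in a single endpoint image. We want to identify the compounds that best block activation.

Reporter selection will precede compound scoring. An adjacent WASp CRIB pair can reside at the membrane without any stimulus, even when weakly expressed. An effective inhibitor could therefore leave a bright endpoint rim and be scored as inactive. Support for this concern is limited to qualitative imaging of one construct in HeLa cells, so we will inspect resting U2OS cells ourselves.

The candidates will be the proposed pair, YFP–CRIB, CRIB–YFP–CRIB and dimericTomato–CRIB, with unfused YFP as the cytosolic standard. Strong membrane enrichment before rapamycin disqualifies a candidate. The sandwich and dimer should outperform the single domain, but they only partly prevent prelocalization and must pass the same test.

We will replace endpoint scoring with paired images taken before and five minutes after rapamycin. The outcome will be background-corrected cytosolic depletion, 100 × (1 − after/before), compared with vehicle wells. The dimer is our default, and the assay must resolve inhibition within a window of only about 30% depletion.

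Validation will require an increased membrane-to-cytosol ratio, stable shape by membrane marker, and no relocation with Rac or Rho activators. Any change of linker or tag will trigger revalidation.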